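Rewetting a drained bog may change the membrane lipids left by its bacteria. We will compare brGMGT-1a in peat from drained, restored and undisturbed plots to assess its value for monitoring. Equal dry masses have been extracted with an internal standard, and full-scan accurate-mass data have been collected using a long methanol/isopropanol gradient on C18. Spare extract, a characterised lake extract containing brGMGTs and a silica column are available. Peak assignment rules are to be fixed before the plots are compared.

Most analysts would begin a few minutes ahead of brGDGT-1a, since bridging shortens the retention of isoprenoid tetraethers on C18. That choice risks false absences, because brGMGT-1a is instead expected to trail brGDGT-1a closely.

We will therefore anchor each run on brGDGT-1a (m/z 1022.010) and search the next minute at m/z 1019.994, using 3 ppm windows. Our provisional expectation is a doublet at about 0.4 and 0.7 minutes past the anchor. This guidance derives from marine particles on one method. Peat may contain different isomers, so we will also examine the full chromatogram and will not require exactly two peaks.

Each candidate will undergo MS/MS. Acceptance requires suppressed loss of a whole alkyl chain, which excludes the isomeric brGDGT-1b. We will run the lake extract and a pooled peat extract on both columns to compare distributions and establish local offsets.

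For all accepted peaks, protonated, ammonium and sodium ion areas will be summed and normalised to the internal standard. These totals will serve only for relative comparisons among plots.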